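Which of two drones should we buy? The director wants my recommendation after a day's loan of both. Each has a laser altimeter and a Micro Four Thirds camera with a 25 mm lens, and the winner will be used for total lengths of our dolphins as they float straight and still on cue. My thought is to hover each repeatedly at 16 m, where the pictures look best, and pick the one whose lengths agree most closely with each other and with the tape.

That would rank them at a height we shouldn't be using. Such lengths spread by about 2–3% at 16 m and tighten to about 1% at 40–50 m. The improvement differs between set-ups, and some lose a low-altitude underestimate as they climb, so I could end up rejecting the better machine. I'll calibrate both lenses, correct any frame-fixed laser for tilt, and have one person mark all the images. Both drones will make repeated hovers over the same dolphins at 45 m, and their scatter and bias there will decide the purchase.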